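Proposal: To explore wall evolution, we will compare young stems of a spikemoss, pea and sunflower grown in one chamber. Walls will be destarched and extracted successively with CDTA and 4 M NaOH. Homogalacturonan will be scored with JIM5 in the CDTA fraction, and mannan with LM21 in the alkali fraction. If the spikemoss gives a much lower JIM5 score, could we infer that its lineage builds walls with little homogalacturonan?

Review: This design uses the yield of a single extraction step to compare very distant relatives. Yield reflects both how much is present and how readily it is released. Unless release is similar across the samples, a difference in solubility will pass for a difference in composition, and replication will only make it more convincing.

CDTA recovery is the quantity assumed constant here, and it isn't. The chelator generally suits flowering-plant pectin, whereas spikemoss pectin epitopes, homogalacturonan included, emerge mainly in NaOH. Different associations with other wall components may be responsible, though the mechanism is unknown. The score is therefore biased against the spikemoss, and could greatly exaggerate any real difference in abundance.

Please probe both fractions from all three species with JIM5. It may seem wasted on an extract whose methyl esters have been removed, but it still detects spikemoss homogalacturonan after 4 M NaOH. Add LM19 to catch unesterified material that it might miss. Using unsaturated spots representing equal starting wall mass, report each antibody's alkali share as NaOH signal divided by the sum of both signals. That describes the extraction pattern and is not a mass fraction. Any claim of scarcity will also need sugar analysis of the starting walls, both extracts and the final residue.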